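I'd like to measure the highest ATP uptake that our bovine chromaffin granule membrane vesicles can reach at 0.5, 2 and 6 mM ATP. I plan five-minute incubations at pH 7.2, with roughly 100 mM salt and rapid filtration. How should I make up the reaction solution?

Your salt will vastly outnumber your substrate, and at that excess a supposed spectator can influence the outcome. People spraying disordered proteins into mass spectrometers see this when buffer ions mask the attractions holding a chain compact, and it opens out.

For you the influential ion is chloride, and too much would make you underestimate uptake. The particulars can't be deduced: its optimum increases roughly linearly with ATP, for no established reason, and the collapse beyond it isn't explained by lost membrane potential.

At each ATP level, try 0, 2, 5, 10, 15, 20, 30 and 50 mM chloride, topping up with potassium acetate. Use magnesium acetate and regenerate with creatine phosphate and creatine kinase, since sulfate, phosphate and phosphoenolpyruvate all inhibit. Subtract concanamycin blanks and take each curve's own peak.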